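Extracting a leaf for mass spectrometry is supposed to tell you what the leaf contained. Without buffer, though, the extract is acidic enough to convert arogenate into phenylalanine, and you report as plant chemistry something that you made yourself. Any preparation can do this if its conditions reach a fragile group you weren't thinking about.

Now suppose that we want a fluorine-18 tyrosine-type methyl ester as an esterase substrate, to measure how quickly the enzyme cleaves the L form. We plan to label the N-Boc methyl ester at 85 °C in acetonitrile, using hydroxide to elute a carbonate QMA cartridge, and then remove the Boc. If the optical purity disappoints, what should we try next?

Again we have a fragile group sitting through chemistry aimed at something else. Our arogenate is the L ester, our phenylalanine is its mirror image, and base probably does the converting by removing the alpha proton. An L-selective enzyme would leave much of that substrate untouched, and we would underrate it.

The plant chemist fixes the pH, so you'll suggest neutral tosylate. Here the analogy fails. Tosylate pushes basic anions off the resin, and you still get only about 20% enantiomeric excess. Condition with bicarbonate first, and the aqueous eluate is more basic than after plain water.

Protection appears to be the stronger lever. An N-trityl tert-butyl ester can exceed 99% even with hydroxide. Since we need a methyl ester, label that precursor, deprotect, and esterify afterwards, or else try N-trityl on the methyl ester. Both routes need validation, so compare precursor and final substrate by chiral HPLC, with a racemic standard, before adding any enzyme.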